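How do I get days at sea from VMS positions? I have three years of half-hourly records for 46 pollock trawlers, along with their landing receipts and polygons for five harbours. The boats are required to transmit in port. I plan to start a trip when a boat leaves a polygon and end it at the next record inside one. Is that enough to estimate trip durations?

Units fall silent around port despite the rules, so perhaps one trip in eight lacks a harbour record at one end. Your polygons would merge or mistime those trips, and flagging gaps repairs nothing.

For each gap, compute spare time = gap − (d1 + d2)/v, using the distances to port before and after it and transit speed v. Split where a boat vanishes inbound and returns outbound with time for a stop, tuning thresholds per port against known trips. Confirm with your receipts, then time arrival and departure by extrapolating travel to and from the dock.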